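Pooled editing of essential bacterial genes is meant to reveal which mutations a cell can tolerate: make many, then sequence the survivors. I note from my reading that damaged cells can hang on, probably thanks to surplus enzyme capacity, so early samples exaggerate tolerance. Further generations of growth expose the losses.

What I take from this is that remaining detectable is a lower bar than being able to function. Now to my own job.

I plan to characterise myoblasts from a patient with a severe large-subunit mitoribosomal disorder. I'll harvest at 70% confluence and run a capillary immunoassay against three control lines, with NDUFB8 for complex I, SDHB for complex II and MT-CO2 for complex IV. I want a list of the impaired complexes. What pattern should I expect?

I too would be inferring function from something's continued presence, and any failure that leaves it in place would escape me. My MT-CO2 peak corresponds to the early sequencing reads, and complex IV activity to sustained growth.

My first guess is low NDUFB8, preserved SDHB and low MT-CO2, since mitoribosomes make the last. But in patient fibroblasts, MT-CO2 can be normal despite real complex IV deficiency, even in fatal disease. Perhaps a little translation sustains a durable protein, though that is untested. In myoblasts I can only suspect the same. If it happens, my list will wrongly stop at complex I.

The bacterial remedy won't transfer, as I have no reason to think that longer culture would lower the peak. I'll measure nuclear-encoded COX4 in a separate capillary, since it is close to NDUFB8 in size, and grow extra cells for respiratory enzyme assays. Activity below the reference range puts complex IV on my list regardless of MT-CO2. I'll call it spared only if activity and several subunits are normal.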